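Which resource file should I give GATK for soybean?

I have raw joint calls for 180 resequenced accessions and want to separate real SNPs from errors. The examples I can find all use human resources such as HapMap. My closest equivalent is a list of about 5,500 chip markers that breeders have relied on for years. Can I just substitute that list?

Filter it first. Look up those markers in your own raw VCF and drop any with QD < 2, FS > 60, MQ < 40 or SOR > 3. Use only what remains for both training and truth in VariantRecalibrator, then recalibrate the unfiltered callset.

Years of chip use show that the polymorphisms exist, but your reads may still map badly there. The model would learn those bad annotations as acceptable, and a 99.9% tranche would push its threshold down to keep nearly every marker, letting many likely false SNPs through.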